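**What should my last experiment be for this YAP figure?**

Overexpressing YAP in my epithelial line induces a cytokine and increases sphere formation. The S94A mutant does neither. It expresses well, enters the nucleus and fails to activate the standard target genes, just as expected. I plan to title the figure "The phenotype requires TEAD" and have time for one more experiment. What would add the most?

**Best answer**

Knock down TEAD in cells expressing wild-type YAP, because that could reverse your title. S94A also weakens association with serum response factor (SRF). It can abolish IL6 induction and mammosphere formation even where removing TEAD increases both. None of your checks establishes specificity, so for now you can claim only that the mutated region is required.

1. Measure which TEAD paralogs your line expresses and target them together. Stable shRNA against TEAD1, TEAD3 and TEAD4 suits mammary sphere assays.
2. Give vector cells and wild-type YAP cells either control or TEAD shRNA, adding SRF shRNA if you can. Avoid hyperactive YAP, whose anchorage-independent growth can confound sphere counts.
3. Verify that CYR61 and ANKRD1 drop. If they persist, the test is uninformative. CTGF won't serve, since it responds to both factors.
4. For each readout, subtract vector from YAP within each shRNA background. Divide the knockdown difference by the control difference, and check the raw values for shifted baselines.
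5. Read a ratio near zero in healthy cells as support for your title, and one near or above one as evidence against it. Anything between suggests partial dependence or incomplete knockdown.
6. Restore shRNA-resistant TEAD to check specificity. Versions unable to bind DNA or YAP will show whether the transcriptional complex is involved, which may differ between readouts.

If TEAD proves dispensable, look for transcription factors whose targets are enriched among genes induced within hours of YAP activation. Deplete each, then ask whether S94A weakens binding to the candidate and whether losing the candidate reduces YAP occupancy at target promoters.

Evidence for the SRF route is thin and confined to basal-type mammary cells, while many YAP responses do need TEAD, so test each phenotype. Knockdown cannot exclude a role for residual TEAD, and binding in lysates doesn't prove direct contact.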